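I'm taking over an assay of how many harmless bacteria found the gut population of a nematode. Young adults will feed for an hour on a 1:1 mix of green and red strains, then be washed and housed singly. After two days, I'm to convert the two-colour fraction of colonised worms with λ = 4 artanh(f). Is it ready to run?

The obvious fear is that worms will swap bacteria later, but single housing prevents that.

I'm less comfortable with a proportion that is written into the analysis and never measured. If it's off, the quantity I solve for will make up the difference. In the same way, a polymer film assumed not to slide on its support gets assigned too low a viscosity when it does slide.

My assumed proportion is the founding share. Should either strain establish less readily, mixed worms would be rarer and I'd overstate the bottleneck.

Equal delivery needn't mean equal founding. Even two plant virus replicons on one plasmid can split so that one supplies only 13–32% of founders, halving the estimate at worst. I can only suspect skew in worms, and f alone won't show it. So I'll first change the scoring sheet to record green-only (G), red-only (R) and mixed (B) animals per repeat. Assuming independent Poisson founders, I'll calculate λg = ln(1 + B/R) and λr = ln(1 + B/G), and report their sum together with the green share.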